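You might hastily conclude that the growth regulator mTORC1 ignores glucose, since it stays on when activated dendritic cells are given galactose instead. But as glycolysis drops, these immune cells respire more and keep their energy up. Lower the glucose with no substitute, and mTORC1 activity falls.

Now take a protein that grips DNA. Remove a methyl group that it recognises, by swapping thymine for uracil, and it can bind almost as tightly, probably because the complex rearranges and recovers the energy elsewhere. In each case, we take something away and wrongly assume that the rest of the system stands still. Let's try a third problem.

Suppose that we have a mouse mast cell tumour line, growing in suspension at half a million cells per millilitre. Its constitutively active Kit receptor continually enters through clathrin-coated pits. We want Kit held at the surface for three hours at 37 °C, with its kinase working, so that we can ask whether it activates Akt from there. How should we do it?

You'll be tempted to remove the one known pathway. But a minor pathway can take over once the major one is gone. Think of clathrin as glycolysis, and ask what corresponds to respiration. It appears to be uptake through membrane rafts. And here is something neither analogy could tell you: the diverted Kit is destroyed faster. You could see less Akt activity and credit location, when you had simply lost receptor.

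So a clathrin block alone can fail to retain Kit. Not every laboratory finds this, so test it in your line. Add 50 µM Pitstop 2 against clathrin together with 1 µg/mL fresh filipin against rafts, and leave both for three hours. Run vehicle and each single drug alongside. Then look for two things: Kit staining at the plasma membrane, and a mature band, at about 160 kDa, as strong as in vehicle after correcting for loading.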